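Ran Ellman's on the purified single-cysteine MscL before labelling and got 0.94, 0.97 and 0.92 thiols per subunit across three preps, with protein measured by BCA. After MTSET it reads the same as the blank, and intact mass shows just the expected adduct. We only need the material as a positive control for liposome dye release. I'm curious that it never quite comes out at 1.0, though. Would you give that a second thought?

No, I'd go ahead and use it. Values of 0.92 to 0.97 are as close to 1.0 as those assays can establish. BCA response varies between proteins, so calibration against a standard such as BSA can easily account for a consistent 5% shortfall. The blank-level Ellman's reading after MTSET and the single expected adduct both say that labelling is essentially complete, which is what matters for your positive control.

Just keep DTT, TCEP and other reducing agents out of the reconstitution and release buffers, since they would remove the label.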